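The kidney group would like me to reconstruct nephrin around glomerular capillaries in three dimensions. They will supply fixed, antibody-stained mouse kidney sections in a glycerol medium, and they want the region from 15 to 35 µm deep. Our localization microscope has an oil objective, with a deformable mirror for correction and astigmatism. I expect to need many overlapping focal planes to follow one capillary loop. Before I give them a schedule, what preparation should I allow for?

Each molecule's height comes from the difference between its spot's x and y widths, so my axial precision depends on how steeply that difference changes with z. If the curve flattens, recalibrating can fix bias but cannot return the precision.

In glycerol-mounted brain under an oil objective, it does flatten tens of micrometres in when astigmatism is fixed, even with adaptive correction, and planes no longer stitch. Raising the astigmatism with depth restores encoding to 50 µm in fixed rat cortex.

Kidney is a different tissue, so it is worth checking how it behaves. I'll embed beads and scan them through known z steps near the coverslip and at 35 µm, using our normal correction and one astigmatism setting. If the deep slope is clearly flatter once I allow for focal shift, that setting is losing z information.

I'll plan on increasing the amplitude from the outset. The schedule will include simulating our point spread function at each depth, choosing amplitudes that preserve the shallow calibration curve, and adding them to the mirror's correction.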